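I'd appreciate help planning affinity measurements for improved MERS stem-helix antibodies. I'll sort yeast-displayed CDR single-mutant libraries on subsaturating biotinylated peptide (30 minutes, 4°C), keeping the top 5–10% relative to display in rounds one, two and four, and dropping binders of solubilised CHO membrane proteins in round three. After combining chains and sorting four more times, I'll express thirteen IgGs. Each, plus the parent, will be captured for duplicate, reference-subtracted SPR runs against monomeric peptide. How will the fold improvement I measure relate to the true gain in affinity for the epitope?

Let's imagine we get tidy sensorgrams but the wrong fold improvement, and work backwards. At the SPR step, the IgG is on the surface and the peptide is monomeric, so each arm binds independently and avidity can't inflate the result. What could slip through is an off-rate too slow to measure, since duplicates would agree while sharing the same limit. Around 10⁻⁵ per second, we lose under 1% of the signal in ten minutes, comparable to capture drift. That would affect only exceptionally tight clones, and we can recognise it and extend dissociation or report a bound.

Going back to the sorts, could we have enriched stickiness? We normalise to display and remove CHO membrane binders, although four further sorts after chain pairing leave some room for it to return. To fake a large gain, however, stickiness would have to produce tight, saturable, one-to-one binding to a small soluble peptide. That is unlikely, because it generally gives weak, poorly saturating binding. Likewise, the short, cold incubation may influence which clones win, but it doesn't bias their later SPR measurement.

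Finally, we select and measure on peptide, so a mutation could exploit a free terminus absent from spike. Reference subtraction wouldn't see that. But the stem helix is a continuous epitope, and we are refining an existing binding mode. Provided the peptide extends beyond the antibody footprint, most new contacts should be genuine, and the cost of exposing the helix in spike should largely cancel between parent and variant.

We should therefore expect the parent KD divided by the variant KD to track the true monovalent gain for the stem-helix epitope, within roughly twofold where the kinetics are well resolved. We can proceed as planned. The gain in bivalent spike binding or neutralisation may be smaller and would need its own measurement.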